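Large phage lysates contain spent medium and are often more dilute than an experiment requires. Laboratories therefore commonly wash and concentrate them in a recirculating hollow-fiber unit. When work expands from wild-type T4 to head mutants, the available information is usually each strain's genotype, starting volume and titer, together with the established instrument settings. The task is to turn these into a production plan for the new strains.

First, pick out every strain that lacks both gp24 and Hoc, and route it to a gravity size-exclusion column. Such bypass mutants can be inactivated in a hollow-fiber circuit that serves wild type well. Modest pressure, normal morphology and Hoc's reputation as dispensable offer no assurance. Use Sepharose 4B equilibrated with the final buffer, and take the phage from the void volume, allowing for dilution.

Return such a strain to the pump only after testing it, and give other head mutants the same test. Save most of the stock and run a sample beside wild type with the intended pressure, flow and pass count. Titer in replicate that day, before and after each stage. Divide total infectious output by total infectious input, where each total is titer times volume. If the volume falls tenfold while titer merely doubles, four fifths is missing.

Check the permeate for leakage, a rinse for holdup, and an unpumped aliquot for decay in buffer. Because the supporting evidence is slight and defines no safe pressure, require repeated adequate recoveries before scaling up.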